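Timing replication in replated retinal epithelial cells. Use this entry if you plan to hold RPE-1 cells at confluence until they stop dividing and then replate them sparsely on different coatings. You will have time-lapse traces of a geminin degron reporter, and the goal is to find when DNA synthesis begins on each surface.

1. Film cycling cells alongside, calling onset identically, because their reporter onset roughly matches the start of synthesis.
2. During S-phase entry, add 10 μM EdU for 15 minutes, then fix and stain. In MCF10A cells released from starvation, detectable median EdU trails onset, by about an hour on limited evidence. Whether this extends to RPE-1 or contact inhibition is unknown.
3. Match cells to traces and plot median EdU by time since onset, in replicate, to expose any gap.
4. Report S-phase entry if EdU rises at onset. Otherwise report APC/C-Cdh1 inactivation, which is what the reporter marks.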